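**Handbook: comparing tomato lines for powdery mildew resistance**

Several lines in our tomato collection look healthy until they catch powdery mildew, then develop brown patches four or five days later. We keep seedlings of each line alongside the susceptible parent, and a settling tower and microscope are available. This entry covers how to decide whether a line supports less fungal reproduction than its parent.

1. Inoculate line and parent together at about 100 conidia/mm², because sparse inoculum can delay browning and hide resistance.
2. Harvest around day seven, about three days after lesions appear. Earlier counts can precede the fungus's loss of living tissue.
3. Stain with trypan blue and count conidiophores in random fields, including dead or empty ones. Divide by the area examined, since colonies merge.
4. Keep a comparison at 1 conidium/mm², scored per colony on day five, to detect earlier resistance.

These settings come from one Arabidopsis mutant, so pilot them on tomato.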